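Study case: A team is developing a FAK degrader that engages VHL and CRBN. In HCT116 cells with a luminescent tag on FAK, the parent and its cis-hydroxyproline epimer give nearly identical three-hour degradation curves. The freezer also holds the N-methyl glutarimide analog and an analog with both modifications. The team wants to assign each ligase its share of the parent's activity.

Question 1. What do the curves establish about VHL?

Answer: They leave its share unresolved. Reading them as evidence of an idle arm assumes that equal doses produce equal intracellular levels. One inverted stereocenter can increase exposure, and additional epimer acting through CRBN can replace even a large VHL contribution.

Question 2. How should the shares be measured?

Answer: Above all, use the parent throughout and vary the cells. Collect time courses over a dose range in matched wild-type, VHL-knockout and CRBN-knockout lines, preferably with several clones, because clonal variation can inflate differences. If knockouts are unavailable, pretreat with excess free ligand, such as 20 µM VH298 or pomalidomide, and verify each blockade with a single-ligase degrader.

Fit the fraction of FAK remaining at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)). Plot λ against concentration, omit doses showing a hook effect, and take the plateau as λmax. If the two knockout plateaus add up to the wild-type plateau, the ligases appear additive. VHL's share is then roughly λmax in the CRBN knockout divided by λmax in wild-type cells. If deleting VHL alters neither rate nor potency, it offers no detectable benefit in this line.

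Question 3. Which checks explain the epimer and validate the system?

Answer: Compare parent and epimer in the VHL knockout, where a well-matched pair should overlay. A stronger epimer there has an advantage unrelated to VHL.

Next, measure CRBN tracer displacement by NanoBRET and compute R = IC50(live)/IC50(lysed) for each compound, both earlier and later than three hours. Equal lysed IC50s and a lower epimer R suggest higher intracellular availability. The precedent is narrow and indirect, so the team needs its own measurement.

Finally, confirm that FAK survives the epimer in CRBN knockouts, the N-methyl analog in VHL knockouts, and the doubly disabled analog in every line. Always read protein levels, since inhibiting the target can reduce growth without degrading it.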